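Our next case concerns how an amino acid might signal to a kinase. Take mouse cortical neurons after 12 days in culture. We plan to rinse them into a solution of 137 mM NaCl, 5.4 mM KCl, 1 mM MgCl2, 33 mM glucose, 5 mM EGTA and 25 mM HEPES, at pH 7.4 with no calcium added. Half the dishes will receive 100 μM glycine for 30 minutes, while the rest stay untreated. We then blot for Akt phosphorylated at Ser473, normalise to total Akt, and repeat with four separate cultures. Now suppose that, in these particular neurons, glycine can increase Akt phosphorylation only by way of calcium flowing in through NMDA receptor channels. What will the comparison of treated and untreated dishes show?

I need to know whether any calcium can still enter through NMDA receptors in this solution. No added calcium doesn't mean none, since salts, water and carried-over medium might contribute roughly 10 to 50 μM. But 5 mM EGTA is at least a hundredfold excess, and its apparent dissociation constant at pH 7.4 is roughly 100 nM, even allowing for the magnesium. That leaves free calcium at around 1 nM or less, about a millionth of the usual extracellular level and below the roughly 50 to 100 nM in resting cytoplasm.

I do wonder whether EGTA's slow binding could let some calcium slip through. That slowness matters inside cells, where calcium pouring from a channel reaches a nearby sensor before it can be captured. Here the chelator has already equilibrated with the bath, and even calcium exported by the neurons would be captured in well under a millisecond. Meaningful influx would need sustained free calcium many thousands of times higher than my estimate, so I can dismiss this.

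Could the channels open at all? Glycine is only a co-agonist, but the neurons may release some glutamate, and removing calcium can depolarise them and ease the magnesium block. Any opening would carry essentially only sodium and potassium, though, which by the stated assumption cannot link glycine to increased Akt phosphorylation. Calcium withdrawal may also shift baseline phosphorylation, but both groups spend the same time in that solution.

I therefore expect no glycine-induced increase. The ratio of phospho-Ser473 to total Akt should be about the same in treated and untreated dishes across the four cultures, giving a fold change near one. A reproducible rise would contradict the supposition that calcium entry through NMDA receptors is the only route.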